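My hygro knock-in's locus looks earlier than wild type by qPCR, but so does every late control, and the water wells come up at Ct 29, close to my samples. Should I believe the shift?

Not yet. Late controls shouldn't move with your knock-in, and water at Ct 29 means background is contributing to your sample signal. A late locus has very little template in the early fraction, so background inflates that fraction most and makes everything late look earlier.

Check the melt curves and run the water products on a gel. A band of the expected size means contamination, probably from old amplicons or genomic DNA, or from the targeting vector if your amplicon lies in a homology arm. Replace the water, primers and master mix, and set up away from PCR products and plasmids. A smaller, lower-melting product suggests primer dimer, so try 200 nM primers and a higher annealing temperature, or redesign them.

Then rerun both genotypes on one plate, aiming for blanks that are negative or at least five cycles beyond your weakest sample. If the samples are still near 29, use more template or sort more cells. If the late controls still shift with clean blanks, suspect the sort or BrdU pulldown, and repeat both lines side by side with matched gates.

A hygro cassette's promoter can advance timing, so there may be a real effect underneath. I'd believe it if your locus moves relative to the late controls in two independent preparations. In a heterozygote, allele-specific primers give the best test, with the untargeted allele as an internal control.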